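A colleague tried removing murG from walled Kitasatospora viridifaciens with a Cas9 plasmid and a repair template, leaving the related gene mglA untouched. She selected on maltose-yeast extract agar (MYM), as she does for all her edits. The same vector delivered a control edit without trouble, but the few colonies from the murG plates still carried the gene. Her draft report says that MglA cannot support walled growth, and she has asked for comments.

That conclusion does not follow. However murG is removed, the new mutant must survive selection, and MYM can fail to recover it despite supporting normal growth later. Repeat the edit on L-phase medium (LPMA), which contains 20% sucrose, and remain on it through editing and restreaking. Confirm by sensitive PCR that no intact copy persists, then move independent clones promptly to MYM to judge walled growth. The evidence for this is qualitative and comes from crossover-based deletion, so run MYM selection alongside to check the effect with Cas9.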